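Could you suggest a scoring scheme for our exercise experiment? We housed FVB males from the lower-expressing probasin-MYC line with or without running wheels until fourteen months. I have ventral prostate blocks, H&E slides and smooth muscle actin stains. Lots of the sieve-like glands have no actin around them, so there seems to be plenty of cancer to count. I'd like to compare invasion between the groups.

Order keratin 5 or p63 on adjacent sections before counting. Those cribriform glands lose muscle ahead of basal cells, so many may still be in situ. For now, call them suspected invasion.

Check that benign glands stain, then examine each actin-free border for flattened basal cells. Polarized atypical cells with open lumens and a largely preserved basal layer are prostatic intraepithelial neoplasia (PIN). Bridging, disordered layers with some basal cells and no stromal entry are cribriform PIN, however little actin survives. Small nests reaching stroma through actin gaps are apparent microinvasion, and you should note their basal status. Reserve unequivocal carcinoma for glands infiltrating stroma or fat with no basal cells, verified on a deeper cut. Compare runners and controls on those last two categories separately.

Look closely at bland buds beside cribriform glands, because early invasion has milder nuclei than PIN. Microinvasion is plausible at fourteen months.

The scheme has no measured error rate, so score a few mice with and without basal stains, see how many calls change, and settle your rules first.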